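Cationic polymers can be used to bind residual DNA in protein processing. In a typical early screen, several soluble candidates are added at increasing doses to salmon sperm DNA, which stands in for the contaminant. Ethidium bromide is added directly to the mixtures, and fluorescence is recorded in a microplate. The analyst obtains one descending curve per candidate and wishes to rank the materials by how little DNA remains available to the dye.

The customary calculation subtracts one dye-only value from every curve, which assumes that no candidate affects the dye itself. A polymer that quenches ethidium violates this assumption and receives credit for exclusion it has not achieved. Because quenching can vary with both material and dose, the ranking may even be reversed. Copolymers of the PNIPAm-graft-PEG-block-polylysine type can suppress fluorescence by around 25% in the absence of DNA. This value is not well established and should never replace a measurement.

The essential precaution is to prepare a second dilution series for each candidate, omitting DNA but preserving polymer concentration, dye, buffer, incubation and any heating. These blanks (P) are read on the same plate as the mixtures (S), dye alone (B) and polymer-free DNA with dye (D). Two quantities are then calculated at every dose:

Quenched fraction, q = 1 − P/B

Relative dye accessibility (%) = 100 × (S − P)/(D − B)

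The denominator retains B because the reference contains no polymer. Where q is indistinguishable from zero throughout, the customary calculation stands. Otherwise it is too low by 100 × qB/(D − B) percentage points, which matters most when background is high and little signal remains.

As an arithmetic example, let B be 400 and D be 1,400. A nonquenching candidate reading 440 has an accessibility of 4%. A rival reading 400 seems perfect, but if its own blank is 320, its accessibility is 8%.

Candidates should be compared once their corrected curves reach a plateau, with binding confirmed by gel retardation. Small differences deserve caution, since bound polymer may quench differently from free polymer and intercalated dye may also be affected. Accessibility does not measure compactness, which requires light scattering. A screen lacking matched blanks supports only provisional ranges and must be repeated before complete exclusion is claimed.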